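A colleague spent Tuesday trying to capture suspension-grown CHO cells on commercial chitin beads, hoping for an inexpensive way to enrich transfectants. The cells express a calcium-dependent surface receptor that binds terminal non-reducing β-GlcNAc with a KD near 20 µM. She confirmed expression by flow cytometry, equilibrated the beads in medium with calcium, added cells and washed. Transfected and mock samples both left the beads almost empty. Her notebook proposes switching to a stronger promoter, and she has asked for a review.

The beads deserve attention before the promoter does. Although chitin is made of GlcNAc, nearly all of it lies within chains, where this receptor cannot bind. The few ends may be buried in crystalline regions. Weak receptors retain a cell by acting together, and extra copies achieve little unless several ends lie under that cell.

The most useful change is a limited chitinase treatment, which opens new non-reducing ends. I recommend repeating the work as follows.

First, wash the beads free of preservative and divide them, leaving one share untreated. Incubate the other with a blend of endo- and exochitinases, such as that from Trichoderma viride. Conditions have to be found by experiment. A provisional range is 0.1–1 mg/mL at pH 6 and 25 °C, with portions withdrawn after 15, 60 and 240 minutes. Wash each portion thoroughly so that released GlcNAc and diacetylchitobiose cannot occupy the receptor.

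Next, suspend fluorescently labelled cells in a binding medium that keeps 10 mM CaCl₂ in solution. Set up transfected and mock cells on both treated and untreated beads, mixing cells with beads at 3:1. Dilute 200 µL with 1 mL medium, invert, and leave for two minutes. Invert once more, give the beads ten seconds to sink, and discard the liquid. Repeat that wash once.

Finally, examine about ten similar fields for each condition and divide attached cells by attached plus free cells. This is not capture yield, because discarded cells go uncounted. Do not score aggregates as captured cells; 25 mM EDTA in a spare aliquot should disperse calcium-dependent ones. Select the mildest digestion giving intact beads and a clear advantage over mock cells, then confirm specificity by competition with soluble GlcNAc.

This approach comes from brief yeast assays with a single lectin, without direct measurement of ends. Mammalian cells may behave differently, which makes the untreated share essential for judging any benefit.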